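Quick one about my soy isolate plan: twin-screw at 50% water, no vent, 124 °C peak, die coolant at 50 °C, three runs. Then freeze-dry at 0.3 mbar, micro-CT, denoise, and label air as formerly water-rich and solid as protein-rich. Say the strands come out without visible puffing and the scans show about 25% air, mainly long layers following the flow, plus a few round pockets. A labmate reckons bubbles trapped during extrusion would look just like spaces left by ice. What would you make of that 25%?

A dried void has the same X-ray contrast whether it once held gas or ice, so the labmate's objection has to be judged from amount, shape and process. Some air can enter with the powder, and there is no vent to remove it. However, compaction pushes much of it back towards the feed, and the cooled die and absence of puffing argue against steam expansion. For bubbles to explain all the voids, the fresh strand would have to be a foam, with a density of roughly 0.85 to 0.9 g/mL against about 1.15 without gas. That is unlikely for a compact high-moisture extrudate. Shear can stretch bubbles, so elongation alone is not proof, but the few round pockets are the best candidates for trapped gas.

Water, by contrast, occupies roughly 55 to 60% of the fresh volume and can easily supply the observed space. The remainder would have left through shrinkage or pores below the scan resolution, consistent with a protein-rich phase that was itself hydrated.

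Freezing can also alter the structure, because growing ice draws water from the matrix and widens existing layers. Ice creating the pattern from scratch would tend to follow the direction of heat removal, typically inwards from the surface. Long layers following the extrusion flow are better explained by a structure already present, although their thickness will depend on freezing and drying.

The 25% is therefore most likely space left mainly by ice in flow-aligned, water-rich regions, with a minor contribution from bubbles. The labelling is reasonable for describing morphology, and the number should be reported as resolved porosity after freeze-drying, since it is not an exact phase fraction of the wet strand. Counting the round pockets separately by sphericity, and measuring the density of an undried piece or scanning it, would put a figure on the labmate's concern.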